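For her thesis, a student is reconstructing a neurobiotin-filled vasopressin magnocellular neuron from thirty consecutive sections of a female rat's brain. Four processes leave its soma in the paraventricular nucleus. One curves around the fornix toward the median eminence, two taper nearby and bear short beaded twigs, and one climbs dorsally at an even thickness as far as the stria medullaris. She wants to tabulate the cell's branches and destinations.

1. Why does the usual practice of naming one axon and three dendrites fall short?

   These neurons can have several axon-like processes, so each needs judging by its complete path. The long, untapering dorsal fiber qualifies too.

2. Does that fiber end at the stria medullaris?

   It may continue, because label can reemerge beyond myelinated stretches. She should search the tract and lateral habenula, recording any bridged gap as inferred.

3. What belongs in her table?

   She should enter independent axonal origins, collaterals and unclassified beaded twigs separately from dendrites, treating the totals as minimums.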